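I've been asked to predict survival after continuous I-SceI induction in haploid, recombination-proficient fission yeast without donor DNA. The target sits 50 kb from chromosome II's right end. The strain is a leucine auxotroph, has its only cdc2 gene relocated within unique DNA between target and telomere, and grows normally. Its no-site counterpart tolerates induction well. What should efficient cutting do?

General enzyme toxicity is the obvious worry, but the healthy no-site strain disposes of that.

More interesting is that death is an indirect signal, which understates activity wherever damage is survivable. Ordinarily, almost all cells can survive a break here by abandoning the tip, degrading about 19 kb inward and recombining at a repeat for a new end.

That escape needs a dispensable tip. Mine carries the only copy of cdc2, which is essential, so a cell healed that way still cannot form a colony.

I therefore expect efficient cutting to lower survival sharply. I'll run the ordinary killing assay, comparing induced with uninduced colony counts and normalising to the no-site strain.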